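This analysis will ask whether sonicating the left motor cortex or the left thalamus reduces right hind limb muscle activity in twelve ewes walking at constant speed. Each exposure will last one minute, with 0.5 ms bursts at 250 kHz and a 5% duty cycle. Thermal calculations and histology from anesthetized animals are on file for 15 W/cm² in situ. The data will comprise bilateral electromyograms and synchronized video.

Each ewe's working intensity will be fixed by an awake tolerance test before any of her data are accepted. We will deliver about ten seconds of sonication and repeat at successively lower intensities until no head shaking or abrupt movement occurs. The value on file addresses tissue safety only. It may disturb most awake ewes, producing movement that overwhelms an effect of a few percent.

We anticipate final values near 5 W/cm², estimated as free-water pulse-average intensity times 0.26. Suppression can be detectable at that level, but support is limited and our controls will test it.

On-target, off-target and no-ultrasound sessions will be randomized, with each ewe's recorded intensity used for all her sonications. Segments showing unrelated movement on video will be excluded. The outcome will be mean rectified amplitude per 30-second segment, expressed as percentage change from baseline. We will infer suppression from a right-sided decrease that recovers afterward and is absent in controls. A nonsignificant relation between intensity and response will not be taken to show that doses are equivalent.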